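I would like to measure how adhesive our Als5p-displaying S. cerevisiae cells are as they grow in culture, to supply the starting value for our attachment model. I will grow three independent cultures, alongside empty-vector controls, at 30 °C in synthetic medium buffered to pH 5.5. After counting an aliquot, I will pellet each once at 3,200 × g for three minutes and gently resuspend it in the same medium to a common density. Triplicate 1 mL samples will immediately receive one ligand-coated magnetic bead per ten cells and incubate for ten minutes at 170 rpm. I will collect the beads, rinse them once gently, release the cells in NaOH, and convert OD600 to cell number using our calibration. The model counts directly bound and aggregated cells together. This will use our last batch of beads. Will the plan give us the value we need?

Your readout suits the model. It counts bound and aggregated cells together, so you have no need to distinguish them, and NaOH should disperse the clumps that would otherwise distort OD600. The empty-vector cells will reveal background sticking and carryover through the single rinse, while using the same buffered medium keeps pH from shifting adhesion. Shaking at 170 rpm is comparable to ordinary culture agitation, and you need it to bring cells and beads together.

But will the cells meeting those beads still be as adhesive as they were in the flask? Als5p responds to force. Pulling on it exposes an amyloid-forming segment, which lets neighboring molecules cluster into patches that strengthen attachment and aggregation. Three minutes at 3,200 × g won't harm yeast, but it packs these sticky cells together, and even gentle resuspension must then pull on the adhesins joining them. Because you add beads immediately and incubate for only ten minutes, any clusters would have little time to relax.

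That would recruit extra cells both to the beads and to one another, and your model would start from too high a value. All three cultures could agree closely, since each gets the same handling. Subtracting the controls wouldn't help either, because they have no Als5p to activate. I can't tell how much this particular spin would add, and it may be little, but your results wouldn't reveal it and you would have no beads left to find out.

The spin only serves to set the density, which dilution can also do. Some spent medium will carry over, but that is what the cells were growing in. Resting them after a spin is less dependable, since you don't know their recovery time.

So leave out the pelleting. Count each culture, controls included, and dilute with the same medium at 30 °C to a common density no higher than that of the thinnest. Mix by slow inversion, without vortexing, then add one bead per ten cells and continue as planned.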